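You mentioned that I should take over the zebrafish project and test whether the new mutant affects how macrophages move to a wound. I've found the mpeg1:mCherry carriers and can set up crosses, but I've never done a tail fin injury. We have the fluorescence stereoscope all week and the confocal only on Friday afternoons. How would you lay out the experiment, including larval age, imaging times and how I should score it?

I'd amputate fins at 3 days post fertilization, count macrophages on the stereoscope, and save the confocal for tracking. Set up crosses on Monday evening so that Tuesday's embryos are ready on Friday.

- Incross mutant heterozygotes carrying the reporter, raise at 28.5°C and sort for mCherry. Genotype after scoring, which gives you blinded sibling controls. About 80 larvae yields 20 homozygotes.
- Anesthetize in 0.016% tricaine and cut with one press of a fresh scalpel just beyond the notochord tip. Practice on spares first, because nicking the notochord changes the response.
- Recover larvae in E3 in individual wells and image at 2, 6 and 24 hours, with 6 hours as the main endpoint. Include some uncut siblings.
- Count mCherry cells within 150 µm of the cut. Also count the whole tail region, since having fewer macrophages can mimic poor recruitment.

On Friday, mount six to eight larvae in 1% low-melting agarose with tricaine. Take stacks at 10x or 20x every 2 minutes, from about 30 minutes after injury for three hours, then measure speed and directness in Fiji's TrackMate. Average the tracks per larva, and repeat with three independent clutches.

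Cut in timed batches of ten so that every larva is imaged at the same interval after injury.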